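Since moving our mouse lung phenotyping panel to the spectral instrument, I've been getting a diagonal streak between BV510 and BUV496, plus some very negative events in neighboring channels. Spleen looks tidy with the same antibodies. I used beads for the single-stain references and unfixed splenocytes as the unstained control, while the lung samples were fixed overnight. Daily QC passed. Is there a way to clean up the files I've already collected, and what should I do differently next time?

This is most likely lung autofluorescence that your unmixing doesn't account for, and you can probably rescue the data if you have the raw files. Alveolar macrophages and eosinophils fluoresce strongly around BV510 and BUV496, and overnight fixation adds to it. Unfixed splenocytes lack that signature, so it gets assigned to those dyes and pushes their neighbors negative.

I'd work through the existing files in this order.

1. Run unstained lung, digested and fixed the same way, on the same settings. A new preparation will do. If it shows the streak under your current unmixing, you've confirmed autofluorescence.

2. Unmix the raw files again with that control and autofluorescence extraction on. If a streak remains, gate the bright, high-scatter populations and add them as separate signatures. Two or three usually suffice, and near-duplicates add spread. Keep unstained beads as the negatives for your bead references.

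3. If the streak appears only in stained lung, suspect a reference mismatch from beads or fixation. Record BV510 and BUV496 single stains on identically fixed cells and unmix again.

4. If it persists, check whether you used Brilliant Stain Buffer, because polymer dyes can stick to each other. The tidy spleen makes this less likely, and it would need restaining.

Should unmixing still fail, gate out the autofluorescent cells for lymphocyte analysis and treat those two markers as unreliable on myeloid cells. Don't hand-adjust the matrix or trim the negative events, as either can bias your frequencies. A symmetrical spread around zero is normal.

Next time, reserve unstained lung from each experimental group, since inflammation changes autofluorescence. Fix for 20 to 30 minutes in 1 to 2% formaldehyde if your biosafety rules allow, wash, and store cold in buffer, treating the references identically. If either dye carries a dim or myeloid marker, move that marker to a red-excited fluorophore, where lung background is lower.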